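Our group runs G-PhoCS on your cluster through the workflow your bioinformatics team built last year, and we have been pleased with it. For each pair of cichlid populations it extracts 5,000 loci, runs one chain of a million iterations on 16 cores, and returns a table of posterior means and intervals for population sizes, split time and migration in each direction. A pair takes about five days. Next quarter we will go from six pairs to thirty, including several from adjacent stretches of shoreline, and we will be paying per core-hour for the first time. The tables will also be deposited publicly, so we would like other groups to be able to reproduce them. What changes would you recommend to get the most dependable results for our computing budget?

The most valuable change is to replace the single chain with independent replicates, because one chain can give tight intervals that a rerun will not reproduce. At about 1,920 core-hours per pair, thirty pairs would currently cost 57,600, so we would aim to fund replication through savings.

1. Screen pairs with PCA and FST first. Adjacent shoreline populations may be nearly panmictic, leaving split time and migration direction unidentifiable however long you run. Pool those or report them as unresolved.

2. Benchmark short runs on 2, 4, 8 and 16 cores, since threading rarely scales perfectly. Four chains on four cores each cost the same per hour as today, but will take longer, so budget from the measured timings.

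3. Run three or four chains per pair with different seeds and dispersed starting values. Require R-hat below about 1.01 and a combined effective sample size above 400 for reported parameters, and inspect overlaid traces.

4. Pilot one distant, one intermediate and one adjacent pair to set chain length and a spending cap. Try 2,000 loci, which should cut the cost per iteration by more than half, and keep 5,000 where the precision matters. Test a second migration prior too.

5. Add diagnostics and a pass or unresolved flag to each table, with each chain's migrants per generation (Nm = mutation-scaled migration rate × recipient θ / 4). Above roughly 1, G-PhoCS estimates can change in size and direction between runs. If either direction exceeds that, report "high gene flow, direction unresolved" unless both replicates and matched simulations of one-way and symmetric flow support more. Pool chains only when they agree. For failed pairs, a moments comparison of symmetric and asymmetric migration is a cheap fallback.

6. Deposit the alignments, locus coordinates, control files, seeds, traces, software version or container, and the mutation rate and generation time used for scaling.

Before charging begins, run the pilots and replicate your six existing pairs, since those results also rest on one chain each.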